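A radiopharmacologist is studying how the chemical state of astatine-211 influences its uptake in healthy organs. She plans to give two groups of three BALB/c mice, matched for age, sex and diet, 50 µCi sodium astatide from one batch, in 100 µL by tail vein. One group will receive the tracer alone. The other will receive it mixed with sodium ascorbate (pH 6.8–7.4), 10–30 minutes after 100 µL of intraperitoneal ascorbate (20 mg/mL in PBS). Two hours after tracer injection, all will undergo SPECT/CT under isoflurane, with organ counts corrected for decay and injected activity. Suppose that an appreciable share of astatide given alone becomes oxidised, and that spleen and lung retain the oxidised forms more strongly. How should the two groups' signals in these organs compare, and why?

The first thing to check is whether your reductant could run out. Fifty microcuries is 1.85 MBq, or roughly 0.1 pmol of astatine-211. The intraperitoneal dose alone supplies 2 mg of ascorbate, about 10 µmol, a hundred-million-fold excess. Spread through a mouse's body fluids, that could give several hundred micromolar to around a millimolar, against the roughly 50 µM that mice maintain in plasma themselves. Much will clear within two hours, but the ascorbate in the syringe protects the tracer before injection, and the pretreatment covers the early distribution, when lung and spleen would capture oxidised material. Later oxidation could narrow the difference, but to erase it, it would have to make up for all that early deposition after much of the tracer has left the blood.

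The other concern is whether SPECT can see the difference. With a 7.2-hour half-life, about 83% of the activity remains at two hours. An organ holding 1% of the dose contains about 15 kBq. Assuming roughly 0.4 useful polonium X-rays per decay and 0.1% detection efficiency, you would collect around ten thousand counts in half an hour, enough for a substantial organ-level change. The spleen does lie beside the stomach, which concentrates astatide through the sodium–iodide symporter and may become brighter with ascorbate. If the stomach held ten times the splenic activity, each 1% spilling into the spleen region would add 10% to its signal. That could blunt the contrast, although much of it is shared by both groups. Draw the region on CT away from the gastric wall, and count excised spleens if the two cannot be separated. The upper lungs are largely free of this problem.

On your assumptions, spleen and lung signals should be higher with tracer alone and lower with ascorbate. Ascorbate keeps more astatine as astatide, leaving less of the oxidised forms that these organs retain. Expect some signal to remain, since astatide itself also distributes to both.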